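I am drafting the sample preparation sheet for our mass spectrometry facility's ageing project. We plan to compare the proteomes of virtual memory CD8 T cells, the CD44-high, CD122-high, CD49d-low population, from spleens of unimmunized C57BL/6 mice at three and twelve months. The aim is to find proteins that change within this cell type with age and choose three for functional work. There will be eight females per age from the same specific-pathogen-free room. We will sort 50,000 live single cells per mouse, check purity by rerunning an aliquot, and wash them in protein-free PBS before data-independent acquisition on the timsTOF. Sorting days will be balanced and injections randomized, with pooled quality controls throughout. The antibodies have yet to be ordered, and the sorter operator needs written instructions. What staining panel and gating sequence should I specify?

The CD44-high, CD122-high, CD49d-low gate holds more than one kind of CD8 cell. In particular, it includes the Ly49-positive, Helios-rich regulatory population, whose share may well rise between three and twelve months, although results differ between labs on how much these cells distort comparisons. If it does, its characteristic proteins would appear to increase with age even if no individual cell had changed. Rerunning an aliquot would still show excellent purity, because those cells satisfy all three markers, and you could spend your functional work on markers of a subset.

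Other intruders are easier to dismiss. Antigen-experienced memory cells and the PD-1-positive cells that accumulate with age are mostly CD49d-high, so your definition already removes most of them. Requiring TCR beta and CD8 beta excludes NK cells, gamma delta cells and CD8 alpha-positive dendritic cells. Sex, housing and run order are covered by your design. I am confident that the Ly49 cells overlap your gate, and less sure how far their share will move by twelve months, but separating them costs only one antibody.

I would order a fixable viability dye, Fc block, and antibodies against CD19, TCR beta (H57-597), CD8 beta (YTS156.7.7), CD44 (IM7), CD122 (TM-beta 1), CD49d (R1-2) and Ly49C/I/F/H (14B11). Give CD122 and CD49d bright fluorophores, since their boundaries are the least distinct.

Ask the operator to gate lymphocytes with a generous scatter boundary, then singlets, live CD19-negative cells, and cells positive for both TCR beta and CD8 beta. From these, take CD44-high, CD122-high cells, then CD49d-low cells, and finally collect 50,000 Ly49-negative cells. A whole spleen should supply that at either age. Set the CD49d and Ly49 boundaries with the help of fluorescence-minus-one controls from both ages, since background can rise in older cells, and save each mouse's Ly49-positive percentage so that any shift in composition is reported separately. On the sheet, name the sorted population as Ly49-negative virtual memory CD8 T cells.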